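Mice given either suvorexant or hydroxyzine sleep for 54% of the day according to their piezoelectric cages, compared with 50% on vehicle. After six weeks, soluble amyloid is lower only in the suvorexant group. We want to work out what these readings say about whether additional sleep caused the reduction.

The reading combines detected sleep with wakefulness mistaken for sleep. For true sleep fraction S:

Piezo sleep = sensitivity × S + (1 − specificity) × (1 − S).

Sedated stillness can lower specificity differently for each drug. At S = 0.5, an eight-point fall adds four points, the entire apparent gain.

Defining bias as piezo sleep minus S and subtracting vehicle gives:

True gain = piezo gain − (drug bias − vehicle bias).

Equal readings thus imply equal sleep only if the drugs' biases agree. Measure S by EEG/EMG under all three treatments, and retain duration as an explanation until those measurements confirm a close match.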